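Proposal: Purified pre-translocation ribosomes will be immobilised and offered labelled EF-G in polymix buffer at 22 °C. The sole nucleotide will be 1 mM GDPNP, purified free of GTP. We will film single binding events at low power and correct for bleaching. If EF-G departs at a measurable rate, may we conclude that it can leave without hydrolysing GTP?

Review: Yes. Departure from an inhibited state can mislead when the enzyme has had a chance to replace its inhibitor with real substrate. In translation mixtures, EF-G appears to exchange GDPNP for GTP while bound, so stalls lengthen as the analog ratio rises. There, it takes a titration with separate lifetime and fraction fits to distinguish rescue from spontaneous release.

Such rescue needs a supply of GTP, and this chamber has none. Any departure that remains after the bleaching correction must therefore occur without its hydrolysis. Fit the dwell distribution in the standard way, and state the lifetime for these conditions. I support the experiment as written.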